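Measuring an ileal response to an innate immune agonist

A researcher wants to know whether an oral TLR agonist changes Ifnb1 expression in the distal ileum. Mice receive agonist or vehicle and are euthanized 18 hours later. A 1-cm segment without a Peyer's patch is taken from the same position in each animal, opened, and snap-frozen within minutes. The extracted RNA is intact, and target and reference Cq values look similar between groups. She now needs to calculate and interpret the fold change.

First consider whether the sample contains the cells of interest. When ileum is cultured overnight, villi detach into the medium and can carry the response away with them. Such cultures require the shed material to be pelleted and extracted separately. Here, the 18 hours passed inside the animal, and the tissue was frozen at dissection. Its villi were still attached when it was homogenized, so ordinary whole-segment analysis is appropriate.

1. Treat the RNA with DNase and reverse-transcribe equal amounts from every mouse. Include controls without reverse transcriptase, because Ifnb1 has no introns and genomic DNA can mimic its cDNA.
2. Run target and reference assays in technical replicates alongside no-template controls. Confirm that both assays have efficiencies near 100% and that the samples fall within the quantifiable range.
3. Check that the reference gene is unaffected by treatment, then average the technical replicates.
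4. Calculate ΔCq = Cq(Ifnb1) − Cq(reference) for each animal.
5. Subtract the mean vehicle ΔCq from the mean treated ΔCq to obtain ΔΔCq. The fold change is 2^−ΔΔCq, so a ΔΔCq of −1 represents a doubling.
6. Compare the groups on the ΔCq scale, for example with Welch's t test, using one value per mouse. Convert the confidence limits of the difference to fold changes with the same formula.

If the estimate is near one and its interval is narrow, report that there was no appreciable change in patch-free distal ileum at 18 hours. A wide interval means that the experiment is inconclusive. Either statement applies to the tissue, dose and time sampled, and questions about Peyer's patches or earlier responses would need samples of their own.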